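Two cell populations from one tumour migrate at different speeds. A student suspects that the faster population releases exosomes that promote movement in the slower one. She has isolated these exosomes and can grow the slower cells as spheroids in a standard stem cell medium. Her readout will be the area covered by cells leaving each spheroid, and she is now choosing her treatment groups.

**1. Why is comparing spheroids with and without added exosomes insufficient?**

It risks a false negative. The recipients already receive their own exosomes and the medium's growth factors, so even active donor material may add nothing visible. Her first experiment should also reduce recipient secretion and ask whether donor exosomes restore any lost migration.

**2. How should she set that up?**

She titrates the neutral sphingomyelinase inhibitor GW4869, trying 10–20 µM, to find a dose that keeps recipients viable throughout the assay. She verifies that each cell releases fewer vesicles, expecting a third or more of secretion to persist. Without a reduction at a tolerated dose, the design is uninformative.

She then prepares four groups with equal DMSO.

| Treatment | Plain liposomes | Donor exosomes |
|---|---|---|
| Vehicle | A | B |
| GW4869 | C | D |

Exosomes from untreated donors go in at 10 µg/mL of protein at plating and every 48 hours. The inhibitor stays throughout. She photographs daily for up to a week and divides each area by its starting value.

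**3. What should she calculate, and what can she conclude?**

Her primary comparison is rescue, D − C. She also calculates simple addition, B − A, and inhibition, A − C. Where inhibition is clear, she reports (D − C)/(A − C) as the fraction rescued. She tests for unmasking with the interaction, (D − C) − (B − A), across independent experiments.

If D exceeds C while B resembles A, donor exosomes can support migration in recipients short of their own. That does not establish an effect on untreated cells, and specificity requires comparison with an equal dose of recipient exosomes under inhibition. If migration falls without rescue, the drug's effects on ceramide may be responsible, so she should check by RAB27A knockdown.

Support comes from few culture models, and saturation remains a hypothesis. A cell-free mock isolate, proliferation measurements and lower growth factor levels are sensible further checks.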